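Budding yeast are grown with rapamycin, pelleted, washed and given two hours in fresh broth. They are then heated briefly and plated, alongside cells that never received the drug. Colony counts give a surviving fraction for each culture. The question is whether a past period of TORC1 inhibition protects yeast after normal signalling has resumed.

Model the pretreated-to-control survival ratio as M × C, where M represents lasting adaptation and C represents current TORC1 inhibition. Colonies reveal only the product. Isolating M requires C = 1, which fresh broth cannot guarantee, because inhibition can outlast washing.

Therefore, measure phosphorylated over total Sch9, a direct TORC1 substrate, just before heating. Scaling this ratio between its controls gives recovery = (washed − unwashed)/(untreated − unwashed). Find the timing by serial sampling, and heat the cells when recovery first approaches one. Until then, any protection could reflect TORC1 still being off.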